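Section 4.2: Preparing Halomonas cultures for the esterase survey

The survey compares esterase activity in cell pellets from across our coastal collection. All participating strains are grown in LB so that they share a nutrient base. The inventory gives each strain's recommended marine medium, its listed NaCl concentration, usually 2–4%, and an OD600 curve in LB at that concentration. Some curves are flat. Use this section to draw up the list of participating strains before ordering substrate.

Dropping strains with flat curves is customary, but it needlessly shrinks the survey, because salt requirements are often higher in LB than in marine media.

1. Regrow strains in LB with 8% total NaCl, since salt alone recovers most low-salt failures.
2. Run 2% alongside, because some prefer less.
3. Allow 14 days from frozen stock, with original-medium controls, to recognise slow or dead stocks.
4. Enrol strains that grow again on subculture, which excludes carryover. Record medium and NaCl together.
5. Exclude only those failing at listed, 2% and 8% NaCl, since one level cannot settle suitability.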